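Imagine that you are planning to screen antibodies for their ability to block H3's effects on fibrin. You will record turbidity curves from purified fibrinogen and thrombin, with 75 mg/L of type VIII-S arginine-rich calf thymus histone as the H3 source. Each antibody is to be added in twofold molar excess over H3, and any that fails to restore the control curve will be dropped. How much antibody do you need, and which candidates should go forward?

Both answers depend on that bottle. Analysed by tryptic LC-MS/MS, it holds mainly H4 and H2 variants, with only minor H3. Count it all as H3 and you overestimate your target. Worse, other histones might drive the response, and you would then discard a good antibody.

So run your lot on a 15% SDS gel against known amounts of purified core histones, blot for H3 if bands overlap, and confirm by LC-MS/MS. Dose a mixed lot initially by mass, calling it mixed core histones. Then establish whether pure H3 changes the curve, and dose and rank your antibodies against that.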